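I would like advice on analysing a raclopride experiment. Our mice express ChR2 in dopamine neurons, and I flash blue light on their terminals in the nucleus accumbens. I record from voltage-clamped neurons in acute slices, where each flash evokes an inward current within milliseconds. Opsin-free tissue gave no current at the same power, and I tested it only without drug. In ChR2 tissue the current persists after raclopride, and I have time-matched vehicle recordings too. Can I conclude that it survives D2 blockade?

Yes, provided the usual recording checks hold. Opsin-free controls need the drug as well when a behaving animal might react differently to visible light once its activity is suppressed. That reaction can add movement which passes for a surviving optogenetic effect. You are measuring a synaptic current in a slice, which has no eyes, arousal or locomotion, so that route is absent. Your existing controls address direct effects of the flash on the tissue and electrode.

Go ahead with the ordinary comparison. Average the peak current over a stable baseline, and again once raclopride has equilibrated at a concentration that blocks D2 receptors. Keep the light power, pulse interval and holding potential constant, and apply your normal exclusion rule for changes in series resistance. Compare each cell's change with the changes in the vehicle recordings to allow for rundown, accounting for cells that came from the same mouse.

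Report the remaining current and the drug effect with confidence intervals. If a clear current remains, you can say that it persists under D2 blockade in this preparation.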